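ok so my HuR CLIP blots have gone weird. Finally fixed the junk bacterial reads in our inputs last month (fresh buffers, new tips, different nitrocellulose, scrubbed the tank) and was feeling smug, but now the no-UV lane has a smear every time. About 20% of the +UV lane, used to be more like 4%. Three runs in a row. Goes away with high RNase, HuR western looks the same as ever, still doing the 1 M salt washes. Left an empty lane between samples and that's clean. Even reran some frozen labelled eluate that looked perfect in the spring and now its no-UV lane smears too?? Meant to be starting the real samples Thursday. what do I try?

My bet is that the new nitrocellulose retains more free RNA. Products differ in this, and one that carries less contaminating RNA of its own can hold on to more of yours. The spring eluate now smearing points to the gel or transfer, and the RNase sensitivity and clean empty lane fit uncrosslinked RNA that was always in your samples but used to pass through. The runner-up is the fresh transfer buffer, if its salt or methanol content changed.

Before Thursday, run duplicate +UV/no-UV pairs from one eluate and transfer them side by side onto the new membrane and the old type, adding a third brand if you can borrow one. Compare the no-UV/+UV ratios in the region you'd cut, at the same unsaturated exposure. If only the new one gives 20%, it's the membrane. If they all do, remake the transfer and running buffers to the spring recipe, and check the gel lot and transfer settings. Also check that the new box is pure nitrocellulose with the same pore size. I'd leave the IP and washes alone.

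The catch is that the old membrane may have been your source of bacterial reads, so don't rush back to it. Carry a blank piece of any replacement through library prep to check it.

Retained RNA often barely changes enrichment over size-matched input, so the new membrane may still be usable. Make pilot libraries on both, and keep it if peaks and enrichment agree between membranes about as well as between replicates. Hold precious samples as frozen crosslinked pellets meanwhile, especially if you don't normalise to input.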